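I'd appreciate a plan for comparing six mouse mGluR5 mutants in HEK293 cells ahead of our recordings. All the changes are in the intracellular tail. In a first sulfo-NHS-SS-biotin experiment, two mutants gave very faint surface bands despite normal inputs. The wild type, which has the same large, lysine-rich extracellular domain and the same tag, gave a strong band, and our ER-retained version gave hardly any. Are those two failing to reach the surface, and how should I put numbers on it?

A hasty reading of faint bands can report failed trafficking when the protein has merely failed to label. That happens when a construct has few accessible extracellular lysines, or when a mutation changes their exposure, and it calls for confocal colocalization with a membrane marker followed by fractionation. Your receptor, however, has a large external domain full of lysines, your exact parent labels well above the retained control, and the mutations leave that domain alone. Reduced surface abundance is the right reading, and you should carry on with biotinylation.

1. Plate and transfect all six mutants together with wild type and the retained receptor. Keep one extra wild-type well unlabeled to measure nonspecific binding to the beads.
2. Chill the cells to halt trafficking, rinse them in cold PBS containing calcium and magnesium, and apply freshly dissolved reagent at 0.5 mg/mL for 30 minutes at 4 °C.
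3. Stop the reaction with cold 100 mM glycine in PBS. Rinse, solubilize with protease inhibitors present, and spin out debris.
4. Match the protein concentrations and reserve a known fraction as input. Capture the remainder on excess streptavidin resin, wash thoroughly, and release it with sample buffer containing DTT.
5. Probe both fractions for the receptor, Na/K-ATPase and GAPDH. Repeat any preparation with appreciable GAPDH in the eluate, since reagent may have entered damaged cells.
6. Quantify within the detector's linear range, counting receptor monomer and dimer bands consistently. Calculate surface over total, correcting for the fractions loaded, and scale to wild type on the same blot. Use Na/K-ATPase to check that recovery was comparable.
7. Run three or more separate transfections, and report the means with their spread.

If those two mutants stay low, report that less of their protein is at the surface. The assay alone will not distinguish slower export from faster removal, and your recordings will still be needed to establish how well the surface receptors work.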